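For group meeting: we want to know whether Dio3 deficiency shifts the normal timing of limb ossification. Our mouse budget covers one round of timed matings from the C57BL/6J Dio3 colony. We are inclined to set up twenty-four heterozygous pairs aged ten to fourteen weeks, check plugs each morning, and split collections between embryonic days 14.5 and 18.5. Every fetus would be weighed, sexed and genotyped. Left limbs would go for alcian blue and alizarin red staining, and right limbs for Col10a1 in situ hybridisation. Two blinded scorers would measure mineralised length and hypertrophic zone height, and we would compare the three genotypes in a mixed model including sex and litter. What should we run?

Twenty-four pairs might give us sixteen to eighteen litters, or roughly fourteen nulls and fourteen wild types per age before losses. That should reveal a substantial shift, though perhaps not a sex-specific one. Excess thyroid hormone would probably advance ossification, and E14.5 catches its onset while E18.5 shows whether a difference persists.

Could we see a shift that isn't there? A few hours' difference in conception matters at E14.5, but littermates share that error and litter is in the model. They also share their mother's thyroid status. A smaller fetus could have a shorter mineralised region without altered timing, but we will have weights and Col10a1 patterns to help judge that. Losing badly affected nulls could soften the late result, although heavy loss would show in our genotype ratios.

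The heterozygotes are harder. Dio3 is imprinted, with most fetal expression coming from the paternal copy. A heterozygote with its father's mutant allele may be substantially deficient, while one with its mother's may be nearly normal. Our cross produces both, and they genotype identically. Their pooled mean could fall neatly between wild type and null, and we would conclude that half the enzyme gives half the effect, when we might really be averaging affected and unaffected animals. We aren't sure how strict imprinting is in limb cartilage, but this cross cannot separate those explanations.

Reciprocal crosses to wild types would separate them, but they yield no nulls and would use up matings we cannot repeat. Any matings we divert should serve our main question, which concerns departure from normal timing. What does a littermate comparison remove that we actually want to see? Along with conception time, it removes everything the mutation does to the pregnancy as a whole. A heterozygous mother and deficient neighbouring placentas could alter thyroid hormone exposure even for wild types. Whether they do is unknown, and this cross alone cannot tell us.

So we should run fourteen heterozygous pairs and ten concurrent wild-type pairs from our colony, matched for age and parity, collecting both at each age and scoring as planned. We will keep four groups: nulls, heterozygotes of mixed parental origin, their wild-type littermates, and wild types from wild-type parents. Each age gets its own model, including cross, genotype, sex and litter size, with litter as a random effect. If the wild-type groups differ, we report nulls against both baselines. If they look alike, we give the confidence interval, since a few dams provide only thin reassurance.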